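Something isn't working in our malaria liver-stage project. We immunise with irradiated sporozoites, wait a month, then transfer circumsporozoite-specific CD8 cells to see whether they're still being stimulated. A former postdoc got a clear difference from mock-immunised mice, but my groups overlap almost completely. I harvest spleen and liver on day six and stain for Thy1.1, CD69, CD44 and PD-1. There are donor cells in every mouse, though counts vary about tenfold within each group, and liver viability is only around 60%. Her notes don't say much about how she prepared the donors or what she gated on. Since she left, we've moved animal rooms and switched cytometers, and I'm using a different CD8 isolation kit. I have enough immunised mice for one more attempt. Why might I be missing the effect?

My best bet is the readout. CD69 is transient and can be antigen-independent in liver, whereas division records weak stimulation cumulatively.

1. Label donors with CellTrace Violet and compare percentage divided, primarily in spleen and draining nodes.
2. Your kit may retain memory cells, raising background. Use naive negative selection, confirm CD44-low purity, and transfer equal numbers, around 500,000.
3. Dead cells and variable injections add noise. Gate live CD8+ Thy1.1+ singlets, process livers promptly with Percoll, and use counting beads.
4. Antigen may be scarcer, so compare sporozoite dose and irradiation with hers.

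Before using your cohort, pilot in freshly immunised and mock mice, and reanalyse her raw files if available. Include fresh positives in the final run too: if only they respond, suspect poor antigen persistence.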